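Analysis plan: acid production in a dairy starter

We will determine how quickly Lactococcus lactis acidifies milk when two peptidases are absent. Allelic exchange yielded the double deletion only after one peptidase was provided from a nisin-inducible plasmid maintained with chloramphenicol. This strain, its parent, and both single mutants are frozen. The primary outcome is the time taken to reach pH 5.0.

We will attempt plasmid curing first, because difficult construction does not establish lethality, and leaky expression or chloramphenicol could distort acidification. Independent cultures will be passaged in rich broth without chloramphenicol or nisin, and the earliest sensitive clones verified by PCR. Parent, intermediate, and cured genomes will be sequenced. Any additional mutated gene will be restored to test for suppression and separately disrupted in the parent. Acidification and growth will be compared across plasmid-free strains without additives. Depletion is reserved for mutant-specific plasmid retention, severe sickness, or suppressor dependence.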